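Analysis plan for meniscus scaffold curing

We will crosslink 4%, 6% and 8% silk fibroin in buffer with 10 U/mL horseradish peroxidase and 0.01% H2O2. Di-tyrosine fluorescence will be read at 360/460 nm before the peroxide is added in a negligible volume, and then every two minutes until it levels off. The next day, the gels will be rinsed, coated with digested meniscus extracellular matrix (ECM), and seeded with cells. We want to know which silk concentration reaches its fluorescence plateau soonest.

We will subtract each well's pre-peroxide reading, S(t) = F(t) − F(0), and compare times to plateau. That subtraction can mislead when ECM is present during the reaction, because enzyme and peroxide together can lower its background fluorescence for roughly ten minutes. Such experiments need reacting ECM-only wells zeroed at their minimum. Here, the ECM goes on a day after the readings, so it cannot affect them. The starting baseline is therefore adequate, and we will average the replicate curves as usual and confirm gelation separately.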